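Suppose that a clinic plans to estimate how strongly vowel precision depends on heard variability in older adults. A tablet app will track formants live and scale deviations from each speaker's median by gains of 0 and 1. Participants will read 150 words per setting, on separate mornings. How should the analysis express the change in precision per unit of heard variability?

The obvious calculation uses an off setting as the origin of a scale. Switching something off, however, may leave part of it running, so that the true baseline sits above zero. A light-inducible RNA editor illustrates this. It edits in darkness because light controls only its recruitment, while the abundant enzyme remains active.

Gain 0 is the clinic's dark condition. If half the variability survives, the settings span only half a unit, and regression on nominal gain will give half the true slope. Speakers will seem less sensitive than they are.

A shortfall of about that size occurs in the formant shifter Audapter, although its magnification is accurate. The evidence is narrow, and the probable cause is error in estimating and filtering real speech. For this app it is a suspicion that recordings must settle.

Save microphone and headphone audio, and extract formants with an independent offline tracker over 40–60% of each vowel. Convert each to cents as 1200 × log2(F / baseline median), and take each trial's Euclidean distance across the first two formants. Divide mean heard distance by mean produced distance for every speaker and setting. Confirm in a pilot that the settings give usefully different ratios, then use those measured ratios in place of 0 and 1 in the regression.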